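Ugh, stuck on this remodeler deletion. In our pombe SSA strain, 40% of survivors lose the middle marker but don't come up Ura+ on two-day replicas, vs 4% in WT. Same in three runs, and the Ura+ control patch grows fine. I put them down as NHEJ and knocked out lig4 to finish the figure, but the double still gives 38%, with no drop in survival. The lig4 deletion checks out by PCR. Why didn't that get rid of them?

Most likely they aren't NHEJ products. If they were, deleting lig4 should have removed the class and cost you up to 40% of your survivors. My best bet is that they are SSA products that fail to grow on the replica, perhaps because repair was slow or the restored ura4 is silenced, both plausible in a remodeler mutant. That scoring error would repeat in every run. Your control patch shows that the plates work, but not that this locus is expressed in this background.

The quickest test is PCR across the reporter on 10 to 20 of these colonies each from the single and double mutants, picked from the nonselective plates, alongside the uncut parent and a true Ura+ recombinant. Sequence the products, and put the replicas back for another three or four days.

- An SSA-sized band with correct sequence is SSA, even if the colony never grows on minus uracil. Multiply your Ura− class by the fraction with this sequence and add that to your SSA count.
- No band, with a control locus amplifying, suggests a larger deletion or rearrangement, perhaps from resection running past the repeats. Walk outwards with flanking PCRs, and use a pulsed-field gel if you can't find the ends. If the reporter is on a dispensable minichromosome, check its other markers for loss.
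- An odd-sized band with microhomology at the junction suggests MMEJ, which doesn't need Lig4.
- An SSA-sized band with a mutation in ura4 means annealing happened but was inaccurate.

If the sequence is intact, spot a few isolates on nonselective, minus uracil and 5-FOA plates beside a Ura+ recombinant from the same mutant. Reversible growth on both selective plates suggests silencing, whereas a generally slow strain lags on the nonselective plate too and stays FOA sensitive. RT-qPCR for ura4 will confirm low expression, and rescue by deleting clr4 would implicate heterochromatin.

To test for delayed SSA, follow the rebuilt junction by qPCR after induction, normalising to each strain's 24 hour value. Measure cutting too, since slower cutting also delays the product.

Call them unassigned in the figure until they are genotyped. The double is still useful, since it shows that the class is Lig4 independent.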